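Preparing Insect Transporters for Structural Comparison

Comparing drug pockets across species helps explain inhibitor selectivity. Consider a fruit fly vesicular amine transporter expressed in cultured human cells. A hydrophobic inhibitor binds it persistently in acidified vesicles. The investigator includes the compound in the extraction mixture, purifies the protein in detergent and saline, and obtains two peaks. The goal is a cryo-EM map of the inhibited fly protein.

The most important addition of inhibitor comes after purification. Persistence in vesicles does not ensure that a compound binds in an extract or survives chromatography. Conversely, a compound that binds faster under a proton gradient may still load without one.

Incubate purified transporter on ice for two hours with a molar excess of inhibitor, initially 100 µM. Tight ligands may tolerate one subsequent sizing column. Weak substrates should be added last, at 1–10 mM for an hour on ice, and never removed.

Treat the two peaks as a separate problem. Even when drug promotes the larger one, it may consist of unoccupied transporter attached to a host assembly. Examine its color and band pattern, and search its peptides against the human proteome. A uniform assembly can assist alignment, provided comparison with partner-free structures shows no distortion.

This practice rests on limited evidence, and laboratories do not all see the same behavior. Verify it by imaging samples with and without the final incubation, and drop that step only once occupancy without it is confirmed.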